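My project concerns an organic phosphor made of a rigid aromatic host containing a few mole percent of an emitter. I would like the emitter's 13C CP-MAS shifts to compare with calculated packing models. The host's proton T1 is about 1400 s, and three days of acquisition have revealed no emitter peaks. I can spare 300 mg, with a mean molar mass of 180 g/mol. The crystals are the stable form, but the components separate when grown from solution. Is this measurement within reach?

Protons in a rigid solid share magnetization by spin diffusion, so a few rapidly relaxing sites can relax many distant molecules. That is probably why a paramagnetic salt works even when it is simply milled in dry. A T1 like yours can fall to roughly a second with the polymorph intact, whereas the untreated powder allows only two scans an hour.

Take a diffraction pattern and save half your material. To the other 150 mg, add 1.8 mg of anhydrous copper(II) chloride, about 1.6 mol%, and ball-mill for half an hour at 30 Hz with no liquid. Compare the new pattern for extra phases, a diffuse halo and peak shifts that would suggest emitter loss. If any appear, start again more gently.

Next, run saturation recovery over 0.01–30 s, adding some much longer delays to catch any slow fraction. Recycle at 1.3 times the new T1.

The recipe has not been widely tested, and fragile or copper-reactive solids may fail it. Even matching patterns cannot guarantee unchanged local packing, so seek independent support for your preferred model.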